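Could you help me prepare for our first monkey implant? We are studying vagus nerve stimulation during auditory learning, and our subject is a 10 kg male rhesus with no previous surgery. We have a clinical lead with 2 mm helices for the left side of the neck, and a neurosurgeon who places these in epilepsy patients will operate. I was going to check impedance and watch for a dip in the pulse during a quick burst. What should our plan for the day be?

Your lead is a suitable size, but tell your surgeon that the sympathetic trunk may not be tucked safely behind the sheath. In a rhesus it generally travels next to the vagus, sometimes within the same wrapping. The habit of leaving the epineurium untouched could have you stimulating both throughout your learning study.

Begin by mobilizing about 3 cm of vagus with blunt dissection and vessel loops. Under the microscope, locate the trunk and track it across the entire field, since it can merge midway. Seeing only one nerve should make you suspect fusion. Move a separate trunk aside. For a merged one, carefully open the shared covering and ease the nerves apart with their fascicles unharmed. Wrap the two contacts, then the anchor, and see for yourselves that the trunk is outside all three.

Keep the wound open for testing. Expect about 2.4 ± 1 kΩ at 1 kHz, although a cuff around both nerves could read the same.

Replace your quick burst with a breathing test, because the pulse dips only a few percent and respiration needs some 15 seconds to respond. Have him breathing on his own under propofol. Record at least 30 seconds of baseline, stimulate for 30 seconds with biphasic pulses at 30 Hz and 100 µs per phase, and rest at least 30 seconds. Repeat at rising currents from 0.2 mA, computing 100 × (rate − baseline) / baseline. You want breathing to fall reproducibly by more than 20%, and around 1 mA it may roughly halve. Never add current just to lower the pulse. If the pulse rises, search for captured sympathetic tissue, reposition, and test again.

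After about two weeks, try 10-second trains awake with nasal capnography. Look for lower expired carbon dioxide around 0.5–1 mA, and stop if he seems uncomfortable.

Experience is limited, particularly with tachycardia, so rely on his repeated responses. Also avoid claiming purely vagal stimulation, as sympathetic fibers can run inside the nerve.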